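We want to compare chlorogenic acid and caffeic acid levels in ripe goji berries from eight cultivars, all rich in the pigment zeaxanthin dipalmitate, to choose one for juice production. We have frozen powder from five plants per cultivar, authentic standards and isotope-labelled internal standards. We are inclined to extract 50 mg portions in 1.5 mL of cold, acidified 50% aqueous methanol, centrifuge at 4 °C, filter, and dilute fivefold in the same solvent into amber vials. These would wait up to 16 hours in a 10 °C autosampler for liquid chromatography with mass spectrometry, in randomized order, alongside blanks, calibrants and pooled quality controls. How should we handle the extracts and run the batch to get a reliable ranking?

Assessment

Zeaxanthin dipalmitate could be troublesome if it dissolved during extraction and then precipitated in the vials or accumulated on the column. However, it is a carotenoid carrying two long fatty acid chains, and is essentially insoluble in 50% aqueous methanol. It should stay with the pellet, with stray particles removed by the filter. Diluting in the same solvent leaves solubility unchanged while lowering concentrations, and the autosampler is warmer than the centrifuge, so nothing is being pushed out of solution during the wait.

The water and methanol could also react with our analytes. Chlorogenic acid can isomerize or hydrolyse to caffeic acid, and acidic methanol can esterify carboxyl groups. But the first two reactions are favoured by higher pH or heat, while esterification is very slow in a cold mixture that is half water. Sixteen hours at 10 °C should matter little. Both compounds are also oxidizable and sensitive to light, but acid, methanol and cold suppress browning enzymes and spontaneous oxidation, and amber glass limits photoisomerization.

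The solvent will extract sugars too, which could suppress ionization differently among cultivars. Our 50 mg in 1.5 mL, diluted fivefold, amounts to under 7 mg of fruit per millilitre. Most sugar elutes well before these acids on a reversed-phase column, and the labelled standards experience nearly the same remaining suppression as the analytes, so the ratios should hold.

Instrument drift over the batch is similarly corrected by those ratios. Randomization keeps any remainder from tracking cultivar, while the pooled controls show its size and the blanks reveal carryover. Five plants per cultivar let us judge differences against biological variation.

We can go ahead as planned with good confidence. That means adding the labelled standards at extraction, centrifuging, filtering and diluting as described, and running the amber vials in random order with the blanks, calibrants and pooled controls spread through the batch. The cultivars can then be ranked on their mean concentrations, with each plant as one replicate.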